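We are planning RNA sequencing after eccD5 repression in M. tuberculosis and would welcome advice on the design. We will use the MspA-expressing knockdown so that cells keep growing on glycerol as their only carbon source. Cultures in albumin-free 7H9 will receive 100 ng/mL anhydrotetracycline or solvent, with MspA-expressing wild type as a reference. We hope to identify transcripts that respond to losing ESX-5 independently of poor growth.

Change the medium before collecting RNA. Either zinc or copper, at the amount in 7H9, inhibits this kind of knockdown in at least one case, while iron does not. That strain lags under your conditions even unrepressed, though wild type with MspA is unaffected. Your solvent control could thus already be inhibited, and your gene list could mix ESX-5 effects with responses to metals and delayed growth.

Prepare 7H9 base without its zinc sulfate, copper sulfate, ferric ammonium citrate or sodium citrate. Add 0.5% glycerol and 0.01% tyloxapol, and no albumin-dextrose. Taking out copper alone is unlikely to suffice with zinc still present.

Verify that your porin knockdown grows about like wild type with and without repression, and that repression still inhibits its empty-vector partner. Expect wild type to grow more slowly and less densely than usual. Because withholding metals can itself alter transcription, all references need the same medium and growth phase.

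Once those curves confirm rescue, collect every sequencing sample from the self-made medium.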